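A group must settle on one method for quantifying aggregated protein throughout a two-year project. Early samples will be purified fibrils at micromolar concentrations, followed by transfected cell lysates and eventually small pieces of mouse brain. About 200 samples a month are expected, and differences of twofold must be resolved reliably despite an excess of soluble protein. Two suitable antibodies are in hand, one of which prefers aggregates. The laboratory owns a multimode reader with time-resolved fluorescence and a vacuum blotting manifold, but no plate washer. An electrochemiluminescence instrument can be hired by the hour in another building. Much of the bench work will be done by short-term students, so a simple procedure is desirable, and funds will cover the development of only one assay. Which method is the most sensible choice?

I would develop an electrochemiluminescence sandwich assay, because your one method must work on small brain samples. It captures aggregates and washes background away, whereas TR-FRET needs two antibodies bound close together and is read against unbound label. For recombinant huntingtin aggregates, that can mean picomolar rather than tens of nanomolar detection limits, though the gap may differ for your protein and in tissue. Two hundred samples a month fit on several plates, which students can wash with a multichannel pipette and read in minutes of hired time.

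Excess soluble protein can still interfere. Capture with the aggregate-preferring antibody, and test detection with both itself and the second. Choose the pairing that best detects fibrils in your expected excess of monomer.

Try brain homogenate in the first month, since it will be the hardest sample. Look for 80 to 120% spike recovery, replicate variation below 15%, and clear separation of positive from control tissue. Run samples at two dilutions to catch saturation, diluting purified fibrils to low nanomolar levels or below. Prepare standards in matching matrix and freeze enough reference aliquots for both years.

TR-FRET uses your existing reader and needs no washing, which suits changing students, but commit to it only if a quick trial near 1 nM donor and 10 nM acceptor puts your weakest brain samples well above background. Filter trapping on the manifold is a cheap occasional check for large, SDS-resistant aggregates, though it is too variable and easily saturated to be the main method.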